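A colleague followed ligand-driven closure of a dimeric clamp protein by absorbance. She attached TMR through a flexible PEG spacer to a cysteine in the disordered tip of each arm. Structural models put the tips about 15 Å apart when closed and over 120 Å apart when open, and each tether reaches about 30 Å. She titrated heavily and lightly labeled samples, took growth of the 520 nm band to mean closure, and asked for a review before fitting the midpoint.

Her reading is sound, and she should go ahead with the fit.

The 520 nm band reports rhodamines stacked face to face. It becomes an unreliable guide to separation when dyes on very short tethers are held in a rigid bundle. They can then be close yet unable to align, and loosening the bundle can increase stacking. In that situation, proximity is better judged from homo-FRET anisotropy.

Her dyes hang from flexible spacers on disordered tips, so they can orient freely in either state. The two tethers also fall far short of bridging the open clamp, while easily spanning the closed one. Stacking is therefore governed by whether the dyes can meet, and more stacking means more closure.

The remaining work is routine.

1. Subtract a matching buffer and ligand blank from each spectrum, and inspect the long-wavelength baseline for scattering from aggregates.

2. Compute A520/A554 at every ligand concentration. Taking the ratio cancels the dilution caused by each addition.

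3. Verify that the lightly labeled sample changes very little. Most of its labeled clamps carry one dye, so it reveals any direct effect of ligand on the spectrum.

4. Fit the heavily labeled series to y = y0 + (ymax − y0)·L^h/(K^h + L^h). Here y is the ratio, L is free ligand, K is the midpoint and h is the steepness. If the protein concentration is comparable to K, account for ligand depletion.

5. Check that the titration reaches saturation, and estimate uncertainty from independent repeats.

6. Report K as the apparent closure midpoint of the labeled protein, since dye pairing can itself favor the closed form.

Her question does not call for any additional polarization or lifetime measurements.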